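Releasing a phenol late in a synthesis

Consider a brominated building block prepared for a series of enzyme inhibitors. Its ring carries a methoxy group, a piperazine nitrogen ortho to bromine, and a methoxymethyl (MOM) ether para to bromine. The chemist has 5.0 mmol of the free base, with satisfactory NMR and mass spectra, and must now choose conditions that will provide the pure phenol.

For a ring this electron-rich, match the acid to the ring halogen. Methanolic HCl can replace bromine with hydrogen or chlorine, probably because protonation lets halide carry bromine away. Chloride then creates a chlorinating mixture, whereas bromide gives Br₂, which can rebrominate the ring.

Cool the substrate in 50 mL of dry methanol to −60 °C and slowly add 1.5 mL of acetyl bromide (about 4 equivalents), which generates HBr exothermically. Omit chloride salts and electron-rich scavengers. After 30 minutes cold and about 12 hours at room temperature, verify conversion and evaporate directly to the hydrobromide. Determine its stoichiometry by elemental or halide analysis.

Assess purity by LC-MS, since the chloro and bromo compounds share an aromatic NMR splitting pattern. The chloride gives a 3:1 pair 44 units below the product's ⁷⁹Br ion, and the debrominated arene lies 78 below.

Position matters: an isomer with bromine meta to hydroxyl may tolerate HCl. Experience with the HBr procedure is narrow, so rehearse each new substrate on a small scale.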